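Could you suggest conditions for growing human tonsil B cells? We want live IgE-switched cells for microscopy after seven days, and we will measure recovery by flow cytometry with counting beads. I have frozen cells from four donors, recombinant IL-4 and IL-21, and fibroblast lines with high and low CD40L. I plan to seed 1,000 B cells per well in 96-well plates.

Most people would reach for the high line and top up IL-4 at each feed. That risks the poorest recovery. In blood B cells receiving IL-21, IL-4 can cut survival at just 1 ng/mL, especially when each feeder carries a lot of CD40L. Whether tonsil cells behave identically is uncertain, so treat this as a starting recipe.

Use about 4,000 low-expressing feeders per well, since sparse ones limit growth. Add 10 ng/mL IL-21 and replenish it at medium changes. You need IL-4 for switching, but supply it only on day 0, trying 0.1, 0.3 and 1 ng/mL. Expect higher doses to buy IgE at the expense of cell numbers.

In the pilot, cross those doses and a zero-IL-4 control with both lines at two densities. Randomise replicate wells from three donors. At day 7, measure viability, total live B cells and live IgE-positive cells, comparing the lines at each dose. Choose by IgE-positive cells recovered per well, since a high percentage can conceal a small harvest. Confirm the winner with your fourth donor.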